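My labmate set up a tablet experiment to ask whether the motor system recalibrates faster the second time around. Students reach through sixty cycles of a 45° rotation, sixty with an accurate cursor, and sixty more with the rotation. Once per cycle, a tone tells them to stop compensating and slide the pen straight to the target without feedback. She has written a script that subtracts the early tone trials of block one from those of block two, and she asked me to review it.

That subtraction could show savings where none exist. It yields approximately Δimplicit + λ × Δaim, where λ is the share of strategy that survives the tone. Remembered aiming makes Δaim large early in relearning, so identical schedules cannot cancel it.

I recommend clamping the cursor 15° off target in both blocks, telling students to ignore it and reach straight, and closing each block with no-feedback aftereffect cycles. Wash out with a reversed clamp followed by accurate feedback. Because that feedback can lower later aftereffects by several degrees, add a first-exposure group given equally long accurate-cursor practice.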